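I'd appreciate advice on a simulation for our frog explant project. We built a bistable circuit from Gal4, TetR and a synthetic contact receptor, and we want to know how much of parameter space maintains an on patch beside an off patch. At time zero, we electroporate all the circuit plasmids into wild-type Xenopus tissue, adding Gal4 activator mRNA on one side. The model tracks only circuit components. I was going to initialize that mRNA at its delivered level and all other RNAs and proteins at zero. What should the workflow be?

The detail that matters is that your tissue is wild type until the moment the simulation begins. It contains no Gal4, TetR or synthetic receptor, so your zeros are accurate and you should keep them.

Starting from zero causes trouble when a regulator is already expressed at the modeled stage, as ci and ptc are before en in a fly embryo. The simulation then creates a period without repression that the animal never experiences, and cells can settle into the wrong fate. The remedy there is to start from that subnetwork's steady state, recalculated for each parameter set. Your circuit has no such history, so proceed in the usual way.

1. Choose ranges for production, decay and half-maximal constants, and sample them. Use a logarithmic scale for those spanning orders of magnitude.
2. Define success before running anything. Specify how high the on patch must be, how low the off patch must be, and for how long.
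3. Set plasmid doses to their estimated delivered values, and place the activator mRNA on its side. Leave every other circuit RNA and protein at zero.
4. Integrate each set across your observation period and apply the success rule.
5. Check which sets could hold the pattern once established. Steady activator levels should exceed the half-maximal constant for activation in on cells and remain below it in off cells, allowing for input from neighbors. TetR should exceed its repression constant wherever it must silence a target.
6. Report how many sets meet those conditions and how many succeed in simulation, stating your equations and ranges.

You may find sets that could hold the pattern but never reach it because activation outruns TetR production. Keep them among the failures. Your explants must get through that same race, and giving the model a ready supply of TetR would hide a weakness you need to know about.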